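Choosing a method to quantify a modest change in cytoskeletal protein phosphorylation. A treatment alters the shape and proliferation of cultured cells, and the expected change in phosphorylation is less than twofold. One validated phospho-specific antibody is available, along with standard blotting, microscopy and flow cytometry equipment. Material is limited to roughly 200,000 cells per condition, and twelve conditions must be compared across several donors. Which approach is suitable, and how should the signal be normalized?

Phospho-flow cytometry with fluorescent cell barcoding is the best fit. It works with 200,000 cells, and staining pooled conditions in one tube removes much of the variation that obscures a small change.

- Fix directly in 2 to 4% formaldehyde for 10 to 15 minutes, then permeabilize in cold 90% methanol if the epitope tolerates it.
- Barcode each donor's twelve conditions with two amine-reactive dyes, at three and four levels. Wash, pool and stain, aiming for 10,000 single cells per condition.
- Include a DNA stain and compare within cell cycle phases, because altered proliferation can itself shift phosphorylation.
- Confirm specificity in flow with a phosphatase-treated sample, which also estimates background.

Normalize the background-subtracted signal to the total target protein if a compatible antibody can be obtained. Otherwise, use a general protein stain to correct for cell size, recognizing that this cannot separate phosphorylation from target abundance. Avoid actin and tubulin as references, since the treatment may alter them. Express medians relative to each donor's vehicle control, and analyze log values with donor as the biological replicate.

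The main exception is adherent cells, because detaching them alive alters cytoskeletal phosphorylation. For those, fix in 96-well plates and use quantitative immunofluorescence, measuring integrated intensity per cell with the same normalization. If the antibody works only on blots, use fluorescent detection within a verified linear range, with total protein normalization.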